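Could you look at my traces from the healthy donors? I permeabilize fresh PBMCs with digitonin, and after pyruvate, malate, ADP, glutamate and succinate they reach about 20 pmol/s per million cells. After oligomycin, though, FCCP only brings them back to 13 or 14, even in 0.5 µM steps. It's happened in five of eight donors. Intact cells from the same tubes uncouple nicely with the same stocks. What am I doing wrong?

My best bet, going by your numbers and the good intact runs, is too much digitonin. In PBMCs, an excess depresses uncoupled respiration before ADP-stimulated respiration. Even the peak dose from a succinate and ADP titration, which is biphasic in these cells, tends to be too high.

For the next donor, compare your dose with lower ones in separate chambers, going straight from succinate to FCCP. Choose the dose where both rates are high and about equal, often 3 to 6 µg per million cells, depending on the lot. Too little restricts ADP entry.

Oligomycin can also suppress the FCCP response, and good uncoupling in intact cells doesn't exclude that after permeabilization. Split one sample between chambers, give one oligomycin and the other ethanol, and titrate FCCP simultaneously. If only the ethanol chamber reaches about 20, titrate oligomycin in 5 to 10 nM steps to the lowest effective dose, or omit it and use the rate before ADP as leak.

For deterioration during the run, look for a drifting ADP plateau and add 10 µM cytochrome c. A rise above about 15% suggests outer membrane damage, so reduce digitonin and shorten the protocol. This test may miss a mild overdose.

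The FCCP optimum can also differ after permeabilization. If flux peaks and falls within a few additions, try 0.1 to 0.25 µM steps. If it's still rising, keep going.

Your existing ADP-stimulated rates should be usable if the plateaus were stable and less digitonin doesn't raise them, but don't report the 13 to 14 as maximal capacity.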